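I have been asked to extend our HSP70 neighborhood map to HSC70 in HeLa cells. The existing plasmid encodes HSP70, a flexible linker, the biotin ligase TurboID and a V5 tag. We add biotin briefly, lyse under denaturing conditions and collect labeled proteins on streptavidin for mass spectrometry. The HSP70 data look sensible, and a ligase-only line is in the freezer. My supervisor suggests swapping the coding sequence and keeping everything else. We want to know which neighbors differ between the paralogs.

Is there a reason this swap would fail? The case I remember concerns ubiquitin-activated interaction traps. There, a wild-type ubiquitin fusion can serve HSP70 well and yield virtually nothing for HSC70, probably because chains built on the fused ubiquitin's lysine 48 send bait and partners for degradation. With that design I would put K48R in both baits.

Our fusion consists of a chaperone, a linker, a ligase and an epitope. It contains no ubiquitin, so that lysine is absent and I have nothing to mutate. HSC70's normal role in protein disposal does not by itself call for a redesign. I will make the swap as suggested.

1. I will clone HSC70 into the same position and sequence the plasmid, keeping the linker and tag identical so that the comparison is fair.
2. I will check by V5 blot that both fusions are full length and similarly expressed, and check their localization by staining.
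3. I will confirm on a streptavidin blot that adding biotin increases labeling.
4. I will grow independent replicate cultures of both bait lines and the ligase-only line side by side, and give them the same biotin pulse.
5. I will lyse, capture, wash and digest them together, then randomize their order on the instrument.
6. I will normalize the intensities, treat missing values consistently and divide each protein's mean bait intensity by its mean ligase-only intensity. I will test enrichment at a 5% false discovery rate, then compare the paralogs directly among the enriched proteins.
7. I will look for familiar partners such as HOP and HSP90, and favor candidates that return in an independent repeat.

Labeling reports proximity, so any claim of direct binding will need a separate assay. I can order the cloning primers today.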